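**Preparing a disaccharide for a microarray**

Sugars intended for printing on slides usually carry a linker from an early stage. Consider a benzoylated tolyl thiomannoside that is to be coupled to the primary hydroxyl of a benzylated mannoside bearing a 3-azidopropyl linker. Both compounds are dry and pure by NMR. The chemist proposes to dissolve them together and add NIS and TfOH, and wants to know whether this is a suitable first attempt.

The proposal is sound. Premixing becomes risky when the acceptor contains a thioester, which the promoter probably attacks, and the donor should then be activated first. This linker ends in an azide, which tolerates these reagents, and the acceptor contains no sulfur.

Stir the acceptor with 1.2 equivalents of donor and 4 Å sieves in dry dichloromethane. At −20 °C, add 1.3 equivalents of NIS and 0.1 equivalent of TfOH. Follow by TLC, warming if necessary, then neutralize, filter, wash with thiosulfate and purify. Confirm the product by mass spectrometry and NMR.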